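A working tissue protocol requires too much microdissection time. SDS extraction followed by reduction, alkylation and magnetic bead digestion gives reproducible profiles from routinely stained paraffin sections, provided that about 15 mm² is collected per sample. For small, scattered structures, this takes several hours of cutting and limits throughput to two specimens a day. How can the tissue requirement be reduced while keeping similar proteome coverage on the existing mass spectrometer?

Cut preparation losses, since 15 mm² should contain several micrograms of protein, well above a typical nanoflow injection.

If your stain is H&E, first try washing the proteins on the beads before reducing and alkylating. Your current order can lose up to 80% of the peptide, probably because of eosin. Confirm the gain in your tissue by comparing both orders with a fluorometric peptide assay.

To go further:

- Replace SDS and beads with a single-tube digest. Collect into 10 to 20 µL of 50 mM TEAB with 0.02% dodecyl maltoside in low-binding tubes. Heat tightly sealed at 95 °C for an hour, cool, digest overnight with 50 ng trypsin/Lys-C, then acidify, spin and inject most of it through a trap.
- Compare routine staining with light haematoxylin alone or unstained sections, which avoid eosin.
- Cut 10 µm sections if morphology allows, halving the area needed compared with 5 µm.
- Use DIA if available.

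Test 1, 3 and 5 mm² in triplicate against your current preparation, using plentiful tissue, and adopt the smallest that preserves coverage and precision.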